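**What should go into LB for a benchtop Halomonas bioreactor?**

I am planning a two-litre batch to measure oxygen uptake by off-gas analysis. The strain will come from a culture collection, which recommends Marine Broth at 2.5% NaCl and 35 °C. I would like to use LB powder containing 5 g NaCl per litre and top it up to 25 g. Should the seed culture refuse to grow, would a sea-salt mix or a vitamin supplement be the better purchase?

**Best answer:** Hold off on both, and start the seed at 8% total NaCl. With your powder, that means adding 75 g per litre.

Matching the catalogue leaves about one Halomonas strain in five unable to grow in LB, usually one listed at 5% or lower. About three in four of those low-salt failures are fixed simply by going to 8%. A clear seed flask at 2.5% would therefore be no proof that LB lacks an ingredient.

Incubate at 37 °C, with a Marine Broth flask to show viability, and allow 14 days from the freezer. If growth is weak or missing, drop to 2% total by adding just 15 g per litre. Between them, these levels suit roughly 95% of strains.

Those figures mainly reflect microplate turbidity, so check growth in the reactor before collecting uptake data. Check the vessel's chloride tolerance too, since corrosion is a fair reason to prefer a working lower-salt recipe.

Begin with unsupplemented 8% LB, and confirm it by subculturing from OD600 0.05 before scaling up.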